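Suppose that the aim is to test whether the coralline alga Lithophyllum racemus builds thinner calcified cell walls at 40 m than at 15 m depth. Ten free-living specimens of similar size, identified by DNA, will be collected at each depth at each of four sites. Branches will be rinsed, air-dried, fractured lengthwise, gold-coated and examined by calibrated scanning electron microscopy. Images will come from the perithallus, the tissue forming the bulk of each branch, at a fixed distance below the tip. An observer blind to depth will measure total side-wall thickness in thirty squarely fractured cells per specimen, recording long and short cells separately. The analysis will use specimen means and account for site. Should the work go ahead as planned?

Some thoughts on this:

Coralline algae deposit magnesium calcite within their walls as cells form near the branch surface, and those cells are gradually buried by later growth. Plants at 40 m probably grow more slowly, so tissue at a fixed distance below the tip may be older there. Could extra time alone thicken the walls? Most wall calcification happens close to the growing layer, so established perithallus at both depths should be past that stage. I see little reason for age to dominate the comparison.

Growth also varies through the year, leaving bands of long, thinner-walled cells and short, thicker-walled ones. A fixed distance could land in different bands, and a pooled average might then confuse a different mixture of cells with a change in their walls. However, long and short cells are recorded separately, so like can be compared with like. Forty specimens per depth will also spread the sampling across individual growth histories.

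Next I consider what happens between the sea and the microscope. Air-drying collapses soft cell contents, but a mineralized wall is rigid and should shrink very little. Gold adds a layer on the order of ten nanometers to walls hundreds of nanometers or more across, equally in both groups. An oblique break would exaggerate thickness, but only square fractures are measured, and even a ten-degree tilt changes the width by under two percent.

Free-living specimens can also roll, which makes me ask whether they grew where they were collected. Turning by currents and animals is mostly local, whereas exchanging plants across 25 vertical meters requires substantial transport. An occasional stray would slightly dilute a difference, and four sites limit the influence of any unusual slope. Using specimen means also keeps the thirty cells from being counted as independent plants.

None of these concerns seems likely to create or conceal a meaningful difference between depths, and I am fairly confident that the design answers the question asked. The work should go ahead as planned.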